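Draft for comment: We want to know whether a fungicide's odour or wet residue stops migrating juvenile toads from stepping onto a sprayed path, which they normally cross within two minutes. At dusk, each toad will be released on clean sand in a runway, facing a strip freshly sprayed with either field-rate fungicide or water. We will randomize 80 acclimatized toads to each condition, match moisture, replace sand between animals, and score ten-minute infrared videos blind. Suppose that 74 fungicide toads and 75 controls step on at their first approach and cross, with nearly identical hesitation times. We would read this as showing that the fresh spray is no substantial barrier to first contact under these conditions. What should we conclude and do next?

You have 74 of 80 against 75 of 80, or about 93% against 94%, so let's ask whether a real barrier could hide behind that similarity. The uncertainty on the difference is roughly eight or nine percentage points either way. A small deterrent effect could fit inside that, but a substantial one could not.

Could the urge to migrate, or to escape the handler, push toads across something they dislike? Perhaps, but they are acclimatized and tested at dusk, and the urge to migrate is part of the situation you care about. A ten-minute window might conceal a delay in animals that normally cross within two, except that you also scored first approaches and hesitation, and those match. High crossing in the controls helps here, since it leaves plenty of room to see a decline.

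What else comes with the spray? Wetness could attract toads, but the water strip is equally moist. Trails from earlier animals go out with the sand. Odour might drift into the control runway and make the treatments more alike, yet if it stopped toads, both groups would hold back, and nearly all of them step straight on. Fresh spraying also means you have not missed the effect by letting the residue dry.

The remaining thought is that a toad may not sense the residue until its skin has absorbed some, so irritation or toxicity could come later. That would matter if you claimed the spray was harmless or that toads would willingly stay on it. Your claim concerns first contact, which a later reaction cannot prevent, and these animals completed the crossing as well.

So I am confident in your reading that fresh field-rate spray is no substantial barrier to stepping on and crossing under these conditions. Write it up with the difference and its confidence interval, noting that avoidance cannot be counted on to keep these juveniles off a sprayed path. This question needs no further experiment.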